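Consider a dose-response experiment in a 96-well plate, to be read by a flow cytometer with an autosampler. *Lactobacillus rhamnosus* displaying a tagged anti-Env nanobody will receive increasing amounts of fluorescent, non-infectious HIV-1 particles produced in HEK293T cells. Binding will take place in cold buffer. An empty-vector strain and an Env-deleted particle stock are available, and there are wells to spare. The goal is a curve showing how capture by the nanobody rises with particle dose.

A capture curve needs a background curve made with the same particles. Env-deleted particles are a poor substitute in this system, since they label about three times as many empty-vector bacteria as Env-bearing particles do. They adhere about equally to display cells, and subtracting them removes roughly half of the real capture. Reading from a plate does not alter this.

Begin by matching the two stocks for p24 capsid content. Assign four rows so that each stock meets each strain, and use the columns for doses, such as 2.5, 5, 10 and 20 µL. Give every well 3 × 10⁷ bacteria and the same final volume of PBS with 2% BSA and 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL). Omit the sugar if the nanobody recognizes mannose.

The sugar lowers Env-deleted sticking about four- to sixfold and preserves the binding of Env-bearing particles to display cells. Those figures belong to one strain in cold buffer, so when starting with your own strain or nanobody, fill the remaining four rows with sugar-free duplicates. Retain the sugar if both effects appear.

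Incubate the plate for 4–5 hours at 4 °C. Wash and fix the cells, then record the percentage of fluorescent bacteria in each well. Stain the display tag in separate wells, because fewer than half the cells may carry the nanobody, and this can limit how high the curve climbs.

The most consequential step is the subtraction. Sugar does not reduce Env-bearing binding to empty-vector cells, nor does it widen the gap between those cells and display cells. The Env-deleted rows now read below the proper background and would raise the curve falsely if subtracted. Reserve them for showing whether binding requires Env. At each dose, subtract the Env-bearing, empty-vector percentage from the Env-bearing, display percentage, and plot that difference.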